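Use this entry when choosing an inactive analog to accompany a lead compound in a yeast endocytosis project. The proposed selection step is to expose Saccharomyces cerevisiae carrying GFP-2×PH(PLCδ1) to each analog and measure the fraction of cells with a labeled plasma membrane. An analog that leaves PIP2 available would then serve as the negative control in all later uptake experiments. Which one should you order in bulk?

**What can go wrong:** Your negative control could be active. Neomycin would pass this selection, as normal YPH499 cells retain the probe after five hours at 5 mg/mL. Under partial PIP2 depletion, that treatment does reduce labeling. How far this extends to other compounds is unsettled, but a misclassified analog would undermine every later comparison.

**What to do:** Qualify each analog in depleted cells.

1. Put the probe into strains with galactose-inducible myristoylated p110α, either active or kinase-dead.
2. Pregrow in raffinose, then supply 2% galactose for five hours together with vehicle, analog, or 5 mg/mL neomycin.
3. Stain with propidium iodide, and tally membrane labeling for all cells and for unstained cells alone.
4. Subtract each result from the vehicle value for that strain. Otherwise, the kinase's own effect will be credited to the analog.

**How to read it:** An analog that reduces labeling in living kinase-dead cells is disqualified without further sensitized testing. One that does so only in living active-kinase cells is also unsuitable, although binding and lipid assays would be needed to call its action sequestration. Loss restricted to dead cells indicates lysis, and loss among survivors may still reflect membrane disturbance. If neomycin has no effect, investigate induction and lysis before classifying anything.

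**How to cross-check:** Spot strains on galactose agar with the analog. For reference, neomycin preferentially inhibits soluble p110α cells over kinase-dead cells at 2 mg/mL, and PLC1-overexpressing cells over empty-vector cells at 5 mg/mL. Run 5 µg/mL calcofluor white with the first pair and 10 µg/mL Congo red with the second, as these wall stresses lack that selectivity. Avoid comparisons across sugars, since neomycin is less toxic on glucose.

**What to order:** Choose an analog that permits p110α induction and gives no detectable displacement in either strain, in a run where neomycin works.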